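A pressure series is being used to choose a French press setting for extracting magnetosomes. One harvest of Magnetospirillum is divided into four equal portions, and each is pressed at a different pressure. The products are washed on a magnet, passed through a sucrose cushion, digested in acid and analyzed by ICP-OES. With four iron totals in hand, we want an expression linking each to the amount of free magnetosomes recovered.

Ranking the pressures by iron could reward the one that breaks the fewest cells. Intact cells are magnetic and can survive both washing and the cushion, bringing along iron that broken cells lose.

Let the starting iron be T, the unlysed fraction u, and magnetite's share of cellular iron f. Free magnetosomes recovered with efficiency r contribute r × T × f × (1 − u). Whole cells, recovered k times as efficiently, contribute k × r × T × u. Add these and divide by the first term:

Measured iron / free magnetosome iron = 1 + k × u / [f × (1 − u)].

Because f is only about 0.25–0.45, leaving a tenth of the cells intact adds roughly 25–45% at equal recovery.

For each pressure, obtain u by counting cells with a permeant DNA stain before and after pressing. Evaluate the ratio across that range of f, with k from 0 to 1, and credit only differences beyond it. These bounds are not validated corrections, so check each product for cells by electron microscopy.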